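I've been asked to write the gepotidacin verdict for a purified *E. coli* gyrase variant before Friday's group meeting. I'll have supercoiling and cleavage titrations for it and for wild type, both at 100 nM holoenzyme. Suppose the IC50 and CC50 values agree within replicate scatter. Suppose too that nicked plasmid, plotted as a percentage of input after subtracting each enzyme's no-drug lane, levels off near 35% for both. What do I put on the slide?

My first thought is "sensitive", and I want to be sure that the evidence would carry it.

That call goes wrong when it rests on midpoints alone. A resistant variant of this very enzyme shows no increase in gepotidacin IC50 or CC50, although its maximal drug-induced cleavage drops to roughly an eighth. IC50 only tells me about catalysis, and CC50 is tied to the enzyme's own maximum. If I had just those two numbers, or curves each stretched to 100%, I would need to get the real heights before deciding.

Here I would already have them. The vertical axis is percentage of input DNA, so two curves ending at 35% mean that the drug induces the same amount of cleavage with both enzymes. That is the fact that settles it. The enzyme concentrations are equal, so extra protein isn't propping up the variant. Each baseline has been removed, so background nicking isn't doing so either. Both curves level off, which means that I'm comparing true plateaus. Nicked plasmid is also the right product, because gepotidacin makes only single-stranded breaks.

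That leaves the ordinary write-up.

1. I'll fit the supercoiling data and list the two IC50 values with their uncertainties.
2. I'll fit the net cleavage curves and list the CC50 values. With such a clear rise above baseline, I don't have the problem of fitting a midpoint to an almost flat line.
3. I'll put the net plateaus in the same table. Their ratio, variant over wild type, would be about 35/35, or 1.
4. I'll show the two cleavage curves together in their present units, with the reaction conditions underneath.

I see no reason to add a control matched for catalytic activity, since its job is to help interpret a low plateau and there would be none to explain. With potency and plateau both preserved, my slide will say that the purified variant is sensitive to gepotidacin.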